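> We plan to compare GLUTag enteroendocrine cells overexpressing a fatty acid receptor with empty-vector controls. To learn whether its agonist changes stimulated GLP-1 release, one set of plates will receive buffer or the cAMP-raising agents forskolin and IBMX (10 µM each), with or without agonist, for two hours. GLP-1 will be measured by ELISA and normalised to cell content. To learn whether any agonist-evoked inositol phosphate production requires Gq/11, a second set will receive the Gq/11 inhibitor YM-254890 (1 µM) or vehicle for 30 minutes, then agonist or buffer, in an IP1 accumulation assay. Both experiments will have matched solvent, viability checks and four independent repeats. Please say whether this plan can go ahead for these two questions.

Let's start with what forskolin and IBMX do besides raising cAMP. IBMX also blocks adenosine receptors, and forskolin can inhibit glucose transporters, which could matter in a glucose-sensing cell. But both are present with and without agonist, in both lines, so those actions are part of the stimulated background you have chosen. Could they drive secretion so hard that the agonist has no room to add anything? From what I know of GLUTag cells, this treatment releases only part of their GLP-1 in two hours, and calcium or protein kinase C signals can generally increase release further. The buffer arm would also reveal an agonist effect that vanished under stimulation.

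The agonist is probably lipophilic, so it might disturb membranes and leak peptide, which the ELISA would read as secretion. Your viability checks and empty-vector cells address that, and matched solvent covers its carrier. GLUTag cells have fatty acid receptors of their own, so the empty-vector line may respond too, but the difference between lines still shows what overexpression adds. If overexpression alters the size of the peptide store, normalising to content allows for it.

Now, the IP1 assay relies on lithium to stop IP1 breakdown, and lithium also disturbs inositol recycling and other signalling. That would bother me if you were collecting GLP-1 from those wells, but secretion is measured on separate plates. The same separation keeps YM-254890 from affecting the secretion result.

What about the inhibitor in its own assay? It holds Gq/11 in the GDP-bound state, and 1 µM for thirty minutes should be ample. It could lower basal IP1, particularly if the overexpressed receptor is constitutively active, and that might be mistaken for blockade of the agonist. However, you have inhibitor followed by buffer, so each agonist response has its own baseline. Any knock-on effect on Gi-driven phospholipase C activity would complicate a claim of direct coupling, but you are only asking whether Gq/11 is required.

None of these objections survives the design, and I'm confident it can answer both questions. Go ahead as planned.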